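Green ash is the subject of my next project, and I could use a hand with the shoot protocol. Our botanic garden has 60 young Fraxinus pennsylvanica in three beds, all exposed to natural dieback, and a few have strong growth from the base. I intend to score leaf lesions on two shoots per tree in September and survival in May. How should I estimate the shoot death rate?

Count each shoot's leaves too, and grade crowns separately. In naturally infected common ash saplings, shoots exceeding 20 leaves, mostly collar sprouts on badly damaged trees, have less necrosis and die much less by the next season, judging from one small comparison without matching. That is untested in green ash, so don't assume vigour protects yours.

Compare leafy and ordinary shoots within bed and year, preferably on shared trees. With so few trees sprouting, expect too few leafy shoots to settle it. Fit mortality with and without them, and report both estimates.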